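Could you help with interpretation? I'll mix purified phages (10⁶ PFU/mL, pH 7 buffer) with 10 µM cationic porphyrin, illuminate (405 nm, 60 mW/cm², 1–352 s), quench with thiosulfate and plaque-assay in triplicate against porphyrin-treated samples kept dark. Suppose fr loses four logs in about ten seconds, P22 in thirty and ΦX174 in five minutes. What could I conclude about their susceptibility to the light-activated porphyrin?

Let's follow a phage through. It first meets a huge excess of porphyrin, some of which binds its capsid. Any harm from that alone also appears in our dark control.

Then the lamp comes on. Could violet light itself be responsible? By four logs, fr has received about 0.6 J/cm², P22 1.8 and ΦX174 18. Purified phages barely absorb at 405 nm, and substantial killing in clear buffer generally takes roughly hundreds of J/cm². Light alone should contribute little, and most plausibly to ΦX174, where it would narrow the gap. A porphyrin-free sample lit for 352 seconds would confirm that.

When the lamp goes off, singlet oxygen disappears within microseconds. Our phage may still carry porphyrin during plating, but room light is roughly thousands of times weaker at the relevant wavelengths, so brief, shaded handling adds little. The plaques then tell us whether it can still infect.

We can conclude that, under these conditions, fr is most susceptible to the light-activated porphyrin, P22 is intermediate and ΦX174 is least susceptible. P22 needs about three times, and ΦX174 thirty times, the dose that fr needs for four logs. Whether binding, capsid chemistry or genome damage explains that order remains open.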